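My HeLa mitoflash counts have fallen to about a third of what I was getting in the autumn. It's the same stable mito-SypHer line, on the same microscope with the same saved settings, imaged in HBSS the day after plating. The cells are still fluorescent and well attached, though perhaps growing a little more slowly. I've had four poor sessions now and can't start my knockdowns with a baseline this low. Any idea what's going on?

My best bet is a change in the culture, and with the slower growth I'd test for mycoplasma first. It alters metabolism while leaving cells looking healthy. Run a PCR on medium from a dense culture after two or three days, and quarantine the line meanwhile. If positive, discard it along with opened media.

Next come passage drift and a new serum or medium lot. Thaw a vial frozen in or before the autumn, test that too, and after two passages image it alongside your current cells. If only the thaw flashes normally, switch to it and bank plenty. If both are low, try the old serum lot or another lab's, and fresh HBSS, checking that it contains glucose, calcium and magnesium. Add 20 mM HEPES at pH 7.4 and standardise time in HBSS, since the cells gradually starve.

If counts stay low, measure the temperature in the dish and the power at the objective, because saved settings guarantee neither. Comparing raw autumn and current movies is a quick check you can do today. A dimmer, noisier baseline suggests you're missing small events through weaker illumination or expression. A pulse of 30 mM ammonium chloride should confirm that the sensor responds.

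Start the knockdowns once you've had two normal sessions, and keep them within about ten passages of thawing. For those, record 4 nM TMRM alongside SypHer and score both depolarisation frequency and the fraction with a flash, since flashes can fail while the depolarisations that trigger them continue. This coupling may not hold everywhere, so check that nearly all control depolarisations produce a flash.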